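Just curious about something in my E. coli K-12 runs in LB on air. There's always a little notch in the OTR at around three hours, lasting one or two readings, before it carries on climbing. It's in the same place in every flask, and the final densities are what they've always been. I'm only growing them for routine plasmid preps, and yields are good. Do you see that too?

Yes, a small notch like that is a familiar feature of E. coli in LB, and nothing you describe suggests a problem. It is most likely a change of substrate. LB contains very little sugar, so the cells live mainly on amino acids and peptides, which they use in a fairly fixed order. When a favourite runs out, respiration pauses briefly while they adjust to the next. The same medium and inoculum put that moment at the same time in every flask, although the OTR alone won't tell you which compound has gone.

With normal densities and good plasmid yields, I'd carry on as you are. If you're curious, give one flask a quarter of the usual inoculum next time. A substrate switch should arrive about two doublings later, roughly 40 to 60 minutes, at a similar OTR. If the notch stays at three hours, it's more likely a harmless quirk of the measurement or incubator.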